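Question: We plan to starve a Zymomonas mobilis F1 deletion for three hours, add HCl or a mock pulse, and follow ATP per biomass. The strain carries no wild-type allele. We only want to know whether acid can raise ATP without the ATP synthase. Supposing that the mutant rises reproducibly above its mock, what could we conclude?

Best answer: Polyploidy makes leftover wild-type copies the obvious worry, but your strain has none.

You are relying on a mutant, and mutants often lose more than intended, because functions share parts. HIV integrase variants meant to lose RNA binding also lose a host partner, so their defects can't be pinned on RNA. Similarly, starved F1 deletions can make ATP poorly even from glucose, so a flat acid trace would exaggerate the synthase's role.

That mistake, however, requires a missing response to explain, and you are supposing one that survives. However much else is damaged, these cells have no synthase to produce the rise. Run the experiment as planned, and if ATP climbs above the mock, conclude that acid can raise it without the synthase in this strain.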